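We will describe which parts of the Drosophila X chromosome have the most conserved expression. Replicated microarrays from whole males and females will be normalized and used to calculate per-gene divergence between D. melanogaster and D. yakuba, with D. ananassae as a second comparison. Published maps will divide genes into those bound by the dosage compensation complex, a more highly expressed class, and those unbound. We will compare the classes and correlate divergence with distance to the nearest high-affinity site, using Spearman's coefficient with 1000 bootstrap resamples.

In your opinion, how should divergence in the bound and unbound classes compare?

The bound class is more highly expressed, which matters because abundant transcripts tend to have more conserved levels and are measured more precisely on arrays. The dosage compensation complex also favours active, broadly expressed genes, many with housekeeping functions. Could expression level then account for an association with binding or distance? It could account for some or even much of it, which would matter if you claimed that the complex itself constrains evolution. Your aim, though, is to describe where conserved expression lies, and a region rich in conserved, highly expressed genes is a valid answer to that question.

I would expect bound genes to show lower median divergence than unbound genes, with substantial overlap between the distributions. The direction should hold for both D. yakuba and D. ananassae, with generally greater divergence in the more distant D. ananassae comparison. Because bound genes cluster around high-affinity sites, divergence should also rise with distance from those sites, giving a positive but probably modest Spearman coefficient.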